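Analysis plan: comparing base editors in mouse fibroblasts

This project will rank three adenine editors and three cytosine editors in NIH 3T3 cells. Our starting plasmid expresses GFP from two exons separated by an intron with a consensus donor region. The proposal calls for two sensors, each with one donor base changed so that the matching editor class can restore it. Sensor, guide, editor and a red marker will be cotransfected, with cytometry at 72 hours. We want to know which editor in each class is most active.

A quick ranking from the proposed sensors would credit the editors with many cells that were green without editing. When its flanks match consensus, a donor with either base changed still yields a substantial positive population. Continued U1 pairing and high plasmid dosage are the likely reasons. Background subtraction would not recover the lost range, so the sensors will start with two hits.

First, we will check the last exon base, the donor dinucleotide and intron positions three to six in every design. An off candidate must have both donor bases changed, or one donor base and a flank. One edit must return it to a tolerated one-hit state, which need not be canonical. We will favor a double mutant in which adenine editing repairs the first position and cytosine editing repairs the second.

Second, we will clone several candidates and each expected edited product. These will go into our fibroblasts with the red marker and no editor, beside the parent. Only pairs with an off state at background and a strong on state will advance. The design rule comes from a single intron in two cell lines, which makes this screen essential.

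Third, we will run the editors and use identical gates on marker-positive cells to calculate:

Editing signal = percent GFP-positive with editor ÷ percent GFP-positive for the matching cloned on state.

Each editor class gets its own denominator because the products differ. We will rank within classes and show intensity alongside, since percentages can saturate.

Fourth, we will require that the guide with nickase or nuclease alone gives no signal above background.

Fifth, we will sequence edited reporters, then clone and test bystander products. An extra edit in the adjacent exon can destroy fluorescence and make an active editor look weak.

Our conclusions will concern plasmid reporter activity only. Splicing efficiency and junction identity would need RNA analysis.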